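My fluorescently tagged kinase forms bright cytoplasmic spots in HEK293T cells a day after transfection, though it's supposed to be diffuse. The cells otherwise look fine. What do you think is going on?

Most likely it's aggregating or forming condensates because HEK293T cells express so much of it. If only the brightest cells have spots, that's good evidence. Try five to ten times less plasmid, topped up with empty vector, and image dim cells at 12 to 16 hours.

If dim cells have spots too, suspect the tag. EGFP dimerises weakly, DsRed derivatives can clump, and mCherry can accumulate in lysosomes. Switch to mEGFP, or move the tag to the other end, and run the tag alone alongside.

Should the spots survive both changes, stain the endogenous kinase in untransfected cells, since the localisation could be real. If that's diffuse, use a small epitope tag or a weakly expressing stable line.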